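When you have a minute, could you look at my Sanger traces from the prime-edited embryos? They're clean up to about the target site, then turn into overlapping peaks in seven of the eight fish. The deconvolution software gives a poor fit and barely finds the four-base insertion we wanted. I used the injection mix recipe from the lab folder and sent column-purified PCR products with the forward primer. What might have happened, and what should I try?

From your description, you most likely have mosaic indels, with too many alleles for the software to fit. That suggests good cutting but little precise insertion, although Sanger easily misses edits below about 5%.

1. Sequence uninjected siblings and read from the reverse primer too. Mixed control traces suggest an inherited indel or repeat slippage, so use genotyped parents or move the primers.
2. Check which editor the recipe uses. A nuclease editor or an extra nicking guide would explain frequent indels.
3. Send the same PCR products for amplicon sequencing to count exact insertions.

If a few percent of all reads are exact, raise the siblings and screen their offspring. If almost none are and your guide lacks a homology arm (a springRNA), add one of about 13 bases, since end joining alone often inserts imprecisely. If it already has one, try the nickase editor without a second guide, or redesign the pegRNA extension.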